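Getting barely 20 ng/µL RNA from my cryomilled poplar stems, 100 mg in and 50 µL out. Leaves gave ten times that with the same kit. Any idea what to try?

My best bet is that your stems simply contain less RNA, since much of their mass is dead xylem and fibre. Still, 1 µg from 100 mg can usually be improved. In order of likelihood:

1. There is too little living tissue. Use young internodes or, if your question allows, peel the bark and scrape the cambium and developing xylem before freezing.
2. Polysaccharides and phenolics are hindering extraction, especially if the lysate is viscous or brown. Use 50 mg in the full buffer volume, add 2% PVP-40 and fresh reducing agent, and spin out debris before loading.
3. The grind is too coarse. If you see splinters, mill another two minutes, then vortex the frozen powder straight into buffer. If they persist in a magnetically driven mill at top rate, try about 10 impacts per second before adding more time, since the fastest setting can grind coarser.

To tell these apart, extract 50 mg of stem, 50 mg of leaf, and 50 mg of each together. If the mixture yields well below the leaf alone, the stem is interfering. If the yields add up, look to tissue choice or grinding. Measure by fluorescence if possible, because absorbance is easily skewed at this level.

The fallback is CTAB extraction of 0.5 to 1 g at 65 °C, two chloroform extractions and overnight precipitation in 2 M LiCl at 4 °C.

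If the RNA is intact, you already have enough for RT-qPCR and most library preps, and eluting in 30 µL, passed through twice, will concentrate it.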